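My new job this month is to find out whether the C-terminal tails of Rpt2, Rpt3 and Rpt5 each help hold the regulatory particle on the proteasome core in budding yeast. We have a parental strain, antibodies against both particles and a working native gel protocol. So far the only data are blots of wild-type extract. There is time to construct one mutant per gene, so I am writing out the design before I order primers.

The choice of allele matters most. Clipping off the last residue is tempting, since that displaces the carboxylate used in docking. It would reveal a role for Rpt3 and Rpt5, but Rpt2 would look unaffected, and I would wrongly dismiss its tail. I will therefore delete all three residues of each HbYX motif. I need not worry about material, because each deletion is viable and retains enough 26S.

A loosened proteasome can remain assembled, so I also need to stress it. The chaperone Nas6 dissociates weakened particles and spares normal ones.

1. I will make extracts from the mutants and parent in 1 mM ATP and 5 mM magnesium chloride. ATPγS would hide nearly all of the effect.
2. I will give aliquots 0, 0.1 or 1 µM Nas6, going higher if the response is faint. Wild type withstands 10 µM.
3. I will run native gels and probe for both particles. A positive means less doubly capped proteasome and more free regulatory particle than in that strain's untreated aliquot. A peptidase overlay is not enough, since these tails also affect gate opening.
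4. I will confirm that ATPγS preincubation blocks dissociation and use Rpn14 as my negative control protein. Hsm3 is unsuitable because it dissociates wild type too. The Rpt3 and Rpt5 mutants double as positive controls.
5. I will overexpress Nas6 and score growth at high temperature as a check in cells.

If the Rpt3 strain is short of 26S, deleting NAS6 should restore it.

I expect Rpt2 to respond least. That expectation rests on qualitative gels and growth, without affinity measurements, so I will compare all three on the same blot. Sensitivity will indicate a weakened interface without telling me whether Nas6 pulls particles apart or captures them after release. Resistance would not prove that docking is normal.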